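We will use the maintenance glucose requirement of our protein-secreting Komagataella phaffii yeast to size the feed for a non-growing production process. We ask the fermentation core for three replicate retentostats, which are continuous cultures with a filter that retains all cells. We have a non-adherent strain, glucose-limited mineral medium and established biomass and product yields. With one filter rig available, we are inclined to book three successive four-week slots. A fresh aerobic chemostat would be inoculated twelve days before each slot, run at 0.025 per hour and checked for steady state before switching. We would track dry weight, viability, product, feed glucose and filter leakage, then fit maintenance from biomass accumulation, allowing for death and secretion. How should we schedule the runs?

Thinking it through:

Dry weight over time, together with glucose supplied, is the raw material for this estimate. Maintenance is whatever consumption remains after growth and secretion are accounted for, and pooling three runs assumes that each began with comparable cells. With a single rig, that comparability is what the calendar could most easily spoil.

If all three starter cultures began together, the last would spend eight extra weeks under glucose limitation, adding nearly fifty generations of selection, possibly for poorer secretion. Here, though, each starts fresh twelve days before its slot. At 0.025 per hour, those 288 hours give 7.2 volume changes and about ten generations. Less than a thousandth of the original medium remains, steady state is checked, and all three cultures enter at the same age.

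Slow growth can make this yeast filamentous and sticky, which could foul the filter or hide biomass on the walls, inflating apparent maintenance. The non-adherent strain addresses that. Escaping or dead cells would also distort the balance, but leakage and viability are both measured, as is the product that diverts glucose.

Is four weeks long enough? Biomass approaches its ceiling with a time constant of one over the product of yield and maintenance. Taking an illustrative yield of 0.5 grams per gram and maintenance of 3 to 10 milligrams per gram per hour, I get about four weeks down to eight days. The culture may not plateau, but the fit uses the accumulation curve and established yields, so it need not. Growth should fall to around a thousandth per hour or less, where maintenance takes a large share of the glucose and the estimate is relevant to a non-growing process.

I would book the three successive four-week slots as proposed, and I am fairly confident in that schedule. Counting the first switch as day zero, inoculate twelve days beforehand and on days 16 and 44, for retentostats starting on days 0, 28 and 56.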